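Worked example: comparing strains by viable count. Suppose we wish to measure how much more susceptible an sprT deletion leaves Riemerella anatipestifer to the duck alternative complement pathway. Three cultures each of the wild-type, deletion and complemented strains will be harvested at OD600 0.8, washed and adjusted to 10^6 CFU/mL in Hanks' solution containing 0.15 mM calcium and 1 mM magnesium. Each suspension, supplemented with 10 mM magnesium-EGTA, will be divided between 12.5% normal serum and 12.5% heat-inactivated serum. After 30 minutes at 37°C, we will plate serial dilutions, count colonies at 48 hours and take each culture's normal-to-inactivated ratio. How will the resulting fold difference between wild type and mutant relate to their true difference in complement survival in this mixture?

Let's write down what each tube contains. Both have the same culture, the same magnesium-EGTA and 12.5% serum, and they differ essentially in whether complement is active. EGTA removes the calcium needed by the classical and lectin pathways, while magnesium keeps the alternative pathway working.

We might worry that removing calcium damages the outer membrane, particularly in the mutant. However, EGTA binds magnesium weakly, and we are supplying plenty of it to stabilise that membrane, so substantial killing in 30 minutes is unlikely. Suppose the chelator nevertheless killed half the mutant cells. It would do so in both tubes, and the half would cancel in our ratio. It would need to leave too few colonies to count before it spoiled the measurement, and the inactivated-serum plates would make that obvious.

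Could the chelator instead sensitise cells to complement without killing them? That would not cancel, but the magnesium should limit it. Any remaining sensitisation is also part of complement survival in this mixture, which is what we set out to measure. It would matter only if we extrapolated to untreated serum or a live duck.

So we expect the wild-type ratio divided by the mutant ratio to estimate the true fold difference in survival under these conditions, with no appreciable systematic inflation from chelator toxicity. For illustration, ratios of 0.6 and 0.06 would mean tenfold lower survival in the mutant. A return towards the wild-type ratio in the complemented strain would tie that difference to sprT.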